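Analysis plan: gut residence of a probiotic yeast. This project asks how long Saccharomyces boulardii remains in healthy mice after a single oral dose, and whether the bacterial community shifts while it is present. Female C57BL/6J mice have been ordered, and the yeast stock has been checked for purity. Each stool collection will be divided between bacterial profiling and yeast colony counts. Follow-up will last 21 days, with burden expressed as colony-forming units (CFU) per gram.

We will begin with a pilot on plain water. Antibiotics are commonly used to raise yeast counts, but even one drug would alter the community we intend to profile.

The design is borrowed from Candida glabrata, which can persist in untreated mice for three weeks at about 10³ CFU/g of cecum. Support for this comes from a single facility. Mice elsewhere can clear similar doses within a week, and the difference is unexplained. We cannot assume that either the burden or the duration applies to S. boulardii.

1. We will acclimate mice in several filter-top cages and start at eight weeks of age. They will receive standard chow and plain water from arrival, without antibiotics or immunosuppression.
2. We will gavage 10⁸ cells on day 0 and plate the inoculum to confirm viability. Separately housed controls will receive buffered saline.
3. We will collect individual stools on days 1, 3, 7, 10, 14, 17 and 21, and ceca on day 21.
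4. We will plate weighed, homogenized samples, including undiluted material, on a selective agar confirmed to support this yeast.
5. We will calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample). For 50 mg in 1 mL with 0.1 mL plated, one colony represents 200 CFU/g. Sparse counts will prompt less buffer or more plates.
6. We will report the fraction positive, log CFU/g and the detection limit at each time. Early positives may be inoculum in transit.

We will accept sustained carriage if most mice reach a plateau and are still positive on day 21 while controls remain negative. A low plateau qualifies. Otherwise, we will review viability and sensitivity, and if both are sound, treat clearance as the finding. We will not add ampicillin to prolong carriage, because the bacterial comparison would lose its meaning.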